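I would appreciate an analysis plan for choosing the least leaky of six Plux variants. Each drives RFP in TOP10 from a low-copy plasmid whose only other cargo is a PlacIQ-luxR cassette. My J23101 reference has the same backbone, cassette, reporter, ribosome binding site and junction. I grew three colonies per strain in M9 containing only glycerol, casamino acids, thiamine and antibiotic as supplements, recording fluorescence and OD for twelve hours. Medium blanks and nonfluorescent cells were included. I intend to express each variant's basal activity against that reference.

Your matched reference is the right denominator. The time to avoid full matching is when the reference would contain both LuxR and its inducer, 3-oxohexanoyl-homoserine lactone (AHL). That combination can repress J23101 and make test promoters look too strong. Your medium contains no AHL, and your cells carry no synthase to make it, so you can proceed with the ordinary calculation. Having the LuxR cassette in every strain is helpful because they all bear its expression cost.

1. Subtract the medium blank from each OD reading.
2. Subtract the fluorescence of nonfluorescent cells at a comparable density to obtain F. Take particular care here, because basal signals are weak and a small background error could reorder your best candidates.
3. Plot the logarithm of OD against time for each well and select the straight portion, which marks exponential growth.
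4. Calculate S = (dF/dt)/OD and average it over that portion. Fit slopes across several readings so that noise does not dominate the dim wells.
5. Average S across the three J23101 cultures, after confirming that their readings stayed within the detector's linear range at the gain used for the variants.
6. For each test culture, calculate Relative Promoter Units as RPU = S(variant)/mean S(J23101).
7. Summarize each variant by its mean and uncertainty across colonies, including the uncertainty in the reference. If a variant cannot be distinguished from the nonfluorescent cells, report it as below detection.
8. Record the host, medium, temperature and backbone, and state that the reference contained LuxR and received no AHL.

The variant with the lowest RPU is your least leaky under these conditions. If the best two are too close to separate, grow more independent colonies of those two alongside the same reference before choosing.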